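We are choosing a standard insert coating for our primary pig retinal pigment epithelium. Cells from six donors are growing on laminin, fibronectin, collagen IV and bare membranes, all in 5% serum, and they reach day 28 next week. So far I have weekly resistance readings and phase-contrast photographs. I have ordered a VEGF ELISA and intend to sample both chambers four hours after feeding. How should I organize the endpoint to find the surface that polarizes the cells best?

Build the endpoint around where bestrophin-1 (BEST1) sits in the cells. This protein belongs in the basolateral membrane, and it can be correctly placed even when a four-hour basal:apical VEGF ratio is flat or reversed. Your ELISA could therefore favor bare membranes and eliminate a good coating. Coatings may trap basal VEGF, or short collections may miss slow apical clearance, but neither explanation is established.

1. Keep serum matched and wait until day 28, since morphology continues to change after resistance levels off.
2. Record each insert's resistance without imposing a pass mark. Pig cultures often average roughly 100–260 Ω·cm², so requiring 200 would discard many ordinary ones.
3. If you want supporting VEGF data, collect for about 24 hours before fixation and multiply each concentration by its chamber volume. Even this longer collection may not remove coating effects.
4. Fix the membranes for 30 minutes in 4% paraformaldehyde. Set aside a piece of each for ZO-1 and actin staining.
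5. Move the rest through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. Embed and cut 10 µm frozen cross-sections.
6. Stain BEST1 and nuclei, and image at about 63×. Use confocal side views instead only if you confirm that they resolve both surfaces through the pigment.
7. On each side, divide summed BEST1 fluorescence by signal area. The polarity index is (basolateral intensity/area) ÷ (apical intensity/area), and values above one indicate correct polarity.
8. Rank the surfaces by mean index across your donors. Treat gaps within donor variation as ties, and settle them by resistance, epithelial morphology and how reliably cultures succeed.
9. Confirm that your choice has continuous junctions, circumferential actin and few mesenchymal cells.

Laminin with 5% serum is a sensible starting condition, but its advantage is unproven, so let your own sections decide. If VEGF alone disagrees with them, keep the BEST1 ranking.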